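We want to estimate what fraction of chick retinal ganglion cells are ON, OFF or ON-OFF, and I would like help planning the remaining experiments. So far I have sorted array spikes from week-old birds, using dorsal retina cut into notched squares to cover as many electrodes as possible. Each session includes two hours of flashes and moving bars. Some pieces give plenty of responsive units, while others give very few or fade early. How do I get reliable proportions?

Spike counts from chick retina depend on how the tissue was cut, because a small injury can start spreading depression. This wave of depolarisation travels a few millimetres per minute and can suppress the whole piece. Corners tend to trigger it, even in raised magnesium. Your notched squares may therefore be hiding responses, and clustering cannot recover them. Change the preparation first.

1. Under infrared light, in oxygenated high-magnesium Ringer, open the eye with few cuts, halve it dorsoventrally and remove the vitreous.
2. Take a full-thickness central dorsal slab about 4 mm square, avoiding the pecten, optic disc and area centralis.
3. Place it ganglion cells down on filter paper, and blot the paper briefly to flatten it. Note any folding.
4. Peel away the sclera, choroid and pigment epithelium, then resubmerge and free the retina.
5. **Cut 2–3 mm from an area that never folded, and round every corner before transfer.** Give up electrode coverage rather than include a fold. Sketch the orientation, and make no notches or slits.
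6. Move it on a spoon, steadying the margin with forceps. In the chamber, trim off the gripped tissue along a smooth curve.
7. Brush it into position, ganglion cells down. Wick off the fluid, and add Ringer on top as soon as it meets air.
8. Allow about 30 minutes for attachment, and perfuse normal-magnesium Ringer at 37 °C.

Repeat a standard flash throughout each session, and watch for a moving milky front. If one appears, inspect its origin for a corner, fold or grip mark, and correct that next time. The case for rounding is observational, and its separate benefit is unmeasured, so these checks matter.

Calculate each class's share of responsive units only from pieces that stayed stable across the array, and apply the same standard to your existing recordings.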